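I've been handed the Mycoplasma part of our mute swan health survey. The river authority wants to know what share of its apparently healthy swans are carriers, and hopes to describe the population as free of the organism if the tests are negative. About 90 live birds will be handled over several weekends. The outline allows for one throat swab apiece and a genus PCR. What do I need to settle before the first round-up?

I need to settle where the swab goes. Healthy-looking white-fronted and taiga bean geese sampled after hunting are mostly positive at the cloaca and hardly ever at the throat, so throat swabs miss nearly all those carriers. If that is because their mycoplasmas live mainly in the cloaca and reproductive tract, and if swans are alike, ninety negative throats would be false reassurance. Still, going from shot geese to live swans is too big a step for me to discard the throat unchecked.

So the first 15–20 swans get both swabs, in separate tubes. I'll run the genus-specific 16S rRNA PCR with blanks and positive and negative controls, then tally the birds positive at only one site. Cloacal carriers with few or no extra throat finds would let me use the cloaca alone afterwards. With any other pattern, I keep both.

My report will give detected carriage, and even a full set of negatives will read "not detected at these sites". I'll amend the outline today to take paired swabs on the first weekend.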